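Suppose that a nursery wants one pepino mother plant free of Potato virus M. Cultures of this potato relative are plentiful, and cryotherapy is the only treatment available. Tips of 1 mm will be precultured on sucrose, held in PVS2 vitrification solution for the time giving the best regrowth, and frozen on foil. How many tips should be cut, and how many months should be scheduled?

Before calculating, notice that the treatment is optimized for recovery, whereas success is defined by what it eliminates. A setting that rescues the most cells probably rescues some that were meant to die. If infected cells next to the pepino meristem survive, a batch sized from regrowth will promise clean plants that never arrive.

The quantity needed is the clean yield, y, which is the regrowth fraction multiplied by the clean fraction. For a 95% chance of one clean plant, cut ln(0.05)/ln(1−y) tips. When y is near zero, no practical batch suffices.

How to raise y has to be learned by experiment. In potato, limited evidence indicates that the similarly stubborn virus S usually survives ordinary cryotherapy but can be cleared when exposure is prolonged until about 3–5% of frozen tips regrow. Brief exposure, modest overexposure and prolonged exposure without freezing are ineffective. For pepino this is a suspicion to check.

The nursery should therefore schedule a pilot first, trying 120, 135 and 150 minutes at 22°C and shifting the range until a few percent form shoots. Borrowing potato's rough yield of one in 60 gives about 180 tips, so 250 is a reasonable provisional batch, with a smaller group at the regrowth optimum for comparison. After that freeze, allow six months: three before RT-qPCR, and three in the greenhouse before retesting the negatives.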